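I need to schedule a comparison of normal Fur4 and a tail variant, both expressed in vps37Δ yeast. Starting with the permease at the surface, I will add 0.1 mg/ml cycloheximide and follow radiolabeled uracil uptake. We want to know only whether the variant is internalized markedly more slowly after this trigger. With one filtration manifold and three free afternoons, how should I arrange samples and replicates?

Before filling in the calendar, I should ask whether the inhibitor changes the traffic I'm measuring, since replication would only repeat that bias. It does change something. Through an unknown mechanism, cycloheximide stops detectable Fur4 recycling in this strain. If I wanted to measure return, I would need promoter shutoff and no drug.

But my question concerns the inward step alone. Molecules that fail to come back have already been internalized, so losing their return cannot disguise slow entry. The plan can stand.

I'll run an independent pair of cultures each afternoon, staggered by five minutes, and sample at 0, 15, 30, 60, 90 and 120 minutes. Then I'll plot percentage of initial uptake on a log scale, fit one slope per culture, and compare the three pairs.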